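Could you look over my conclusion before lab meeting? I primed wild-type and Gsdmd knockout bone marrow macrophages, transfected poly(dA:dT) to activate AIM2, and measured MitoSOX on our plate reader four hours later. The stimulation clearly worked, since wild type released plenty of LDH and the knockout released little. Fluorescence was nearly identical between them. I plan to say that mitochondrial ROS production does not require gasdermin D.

Your LDH difference means those matching readings probably came from unequal numbers of cells. Ruptured macrophages stop contributing, and losing half would conceal twice the signal per cell.

Repeat both genotypes, unstimulated and stimulated, with and without 5 mM glycine. It holds off rupture while gasdermin D pores keep working. Start an hour before transfection and include it in every solution through the final read.

Collect supernatants before staining and calculate LDH release as 100 × (sample − unstimulated)/(fully lysed − unstimulated). You need glycine to bring wild type down to roughly the knockout value. Support for this approach is thin and comes from infection, so verify this for AIM2, using less DNA or less time if necessary. Count cells too, because your knockouts may undergo apoptosis, which glycine will not prevent.

Normalize blank-subtracted fluorescence to matching unstimulated wells and test the genotype-by-glycine interaction across independent repeats. A wild-type excess appearing with glycine would support a contribution that lysis had concealed. At lab meeting, present the question as still open.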